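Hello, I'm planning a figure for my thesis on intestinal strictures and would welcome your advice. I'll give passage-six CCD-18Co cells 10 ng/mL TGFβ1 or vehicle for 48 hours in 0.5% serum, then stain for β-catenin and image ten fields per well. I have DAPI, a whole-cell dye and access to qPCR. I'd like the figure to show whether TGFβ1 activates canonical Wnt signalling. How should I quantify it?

Plot background-subtracted nuclear mean over background-subtracted cytoplasmic mean, with both intensities alongside, and run AXIN2 qPCR. Your treatment boosts β-catenin in both places without switching on canonical transcription, so bright nuclei alone would mislead you. Other labs' results are mixed, so check your cells at 6 and 48 hours. Include 5 µM CHIR-99021 as the AXIN2 control and 48-hour APC knockdown as the ratio control. If TGFβ1 induces AXIN2, verify activation with TOP/FOP. If nuclei brighten, both controls respond and neither readout increases, caption it as accumulation without detectable canonical activation.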